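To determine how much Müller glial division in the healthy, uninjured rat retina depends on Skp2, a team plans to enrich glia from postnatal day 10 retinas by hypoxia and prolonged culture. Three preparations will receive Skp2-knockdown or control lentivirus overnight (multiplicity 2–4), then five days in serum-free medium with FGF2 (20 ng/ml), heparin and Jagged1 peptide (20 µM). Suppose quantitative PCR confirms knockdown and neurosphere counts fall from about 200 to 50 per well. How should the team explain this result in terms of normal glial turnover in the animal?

Müller glia in a healthy, uninjured rat retina essentially stop dividing once development ends, so there is almost no normal turnover for Skp2 to support. The division measured here is induced: hypoxia, prolonged culture, FGF2 and Notch stimulation push immature glia into a reactive, progenitor-like state. Both groups share that treatment, so the knockdown comparison is valid, but it cannot be carried over to resting tissue.

The team should report that Skp2 knockdown cuts stimulated neurosphere formation by about 75%, which does not mean that 75% of normal glial division requires Skp2. Testing its role in the animal would require glia-specific knockdown with EdU labelling, most informatively during development or after injury.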